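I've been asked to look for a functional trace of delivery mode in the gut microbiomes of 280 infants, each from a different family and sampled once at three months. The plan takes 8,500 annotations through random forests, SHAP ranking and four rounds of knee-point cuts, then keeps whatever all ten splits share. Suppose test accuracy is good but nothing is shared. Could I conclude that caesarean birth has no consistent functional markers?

Leakage between related samples would be most people's first thought, but with one sample per family, no infant or sibling can sit on both sides of a split.

What bothers me is that each run holds a veto. With enough vetoes, even modest noise in an ordering can exclude every candidate. Each run may still perform well, since a discarded variable often has a correlated neighbour that does the same work.

Here the ten splits hold the vetoes, and annotations carried by the same bacteria are the neighbours. A function could track delivery mode closely, fall under the SHAP knee once, and vanish. I'd be attributing to the infants an inconsistency that came from my ranking.

So an empty list wouldn't justify that conclusion. Changing the importance metric can make the difference between no survivors and a usable set, at much the same accuracy. Averaged Gini can be more repeatable than SHAP, although that is an empirical observation on which labs disagree, and I need to check it here.

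I'll hold the ten splits fixed and fit 20 forests in each training set, varying the seed and validation subset. I'll average their normalised Gini scores, cut at the knee, and set the selection counts beside SHAP's. I'll also keep all four rounds. If delivery modes separate easily, later cuts may remove informative functions while AUC stays flat, so I'll read the first- and second-round lists before interpreting the last.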